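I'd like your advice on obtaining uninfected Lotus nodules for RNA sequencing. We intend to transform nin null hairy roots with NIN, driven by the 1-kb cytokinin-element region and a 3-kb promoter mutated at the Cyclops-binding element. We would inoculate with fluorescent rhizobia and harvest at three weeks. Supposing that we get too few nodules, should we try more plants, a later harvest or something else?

You are counting on one function surviving a mutation in an abbreviated gene. Where rescue is borderline to begin with, a mutation aimed at one function can take another down with it.

With your 1-kb enhancer, expect exactly that: nodules will be lost along with infection threads. Scaling up is unlikely to help, and you might abandon the project believing that this element is indispensable for making a nodule.

Change the enhancer first, ideally before sowing. A 5-kb region rescues better and retains nodule formation with this same mutation, perhaps because its flanks carry further regulatory sites. Take the 472-bp core plus about 2.4 kb upstream and 2.2 kb downstream. In a small trial, count total and fluorescent nodules, section some of the nonfluorescent ones to confirm that they are uninfected, and size your harvest from that yield.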